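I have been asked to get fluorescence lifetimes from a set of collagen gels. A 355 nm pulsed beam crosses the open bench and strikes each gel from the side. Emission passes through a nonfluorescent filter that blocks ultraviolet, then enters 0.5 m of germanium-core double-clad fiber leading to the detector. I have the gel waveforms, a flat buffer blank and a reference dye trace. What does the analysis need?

This kind of fiber gives an early fluorescence burst when ultraviolet is launched into its cladding, mainly from the entrance. If it delivered my excitation, I would want about 1.6 m, so that I could gate out the burst before the gel's emission returned. But the filter stops the ultraviolet before it reaches the fiber, and the flat blank agrees. Half a meter is fine. I will subtract the constant baseline and use the whole pulse: τ = ΣtI(t)/ΣI(t) − t₀, where I is the signal and t₀ is the dye's centroid minus its known lifetime.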